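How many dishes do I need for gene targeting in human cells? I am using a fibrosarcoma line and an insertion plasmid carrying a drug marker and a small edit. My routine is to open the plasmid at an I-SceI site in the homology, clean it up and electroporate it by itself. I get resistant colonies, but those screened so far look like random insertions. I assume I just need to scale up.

Switch to electroporating the intact circle with a source of nuclear-localized I-SceI, so that the ends appear after delivery. Expect roughly three times the colonies per viable cell and, more importantly, a better chance of targeting. Scaling up digested donor may just give you more random insertions. Degradation of linear DNA is a possible reason.

Per 0.8 mL, combine 10 micrograms of donor with about 13 micrograms of expression plasmid or a few micrograms of I-SceI mRNA. Aim for about 1 kb between cut and edit, since an edit a few hundred bases away is usually lost.

The number of dishes equals wanted clones / (viable cells per dish × integration frequency × targeted fraction × retention fraction). Provisionally, use one in a thousand for both integration and targeting, and a half for retention. At 100,000 viable cells per dish, that means twenty dishes per edited clone.

Support for these values is limited, so first run circular-plus-nuclease, digested and uncut samples with matched total DNA, correcting each for plating efficiency. Check both junctions and sequence the edit, because one junction can mislead.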